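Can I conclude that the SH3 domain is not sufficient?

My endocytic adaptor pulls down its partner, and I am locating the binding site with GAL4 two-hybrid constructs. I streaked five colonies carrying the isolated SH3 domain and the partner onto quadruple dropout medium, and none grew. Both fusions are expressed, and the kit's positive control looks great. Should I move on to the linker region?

An authentic interaction may show up in merely 5–20% of co-transformants, and even at 20%, five streaks all fail about a third of the time. Your expression check and kit control cannot rule that out.

Grid 100 colonies singly, without pooling, and do likewise for each empty-vector control. Count the proportion that turns the reporters on. An excess over the controls that returns after a fresh transformation counts as positive, even with mostly empty squares. Nobody knows how widespread this is, so grid your full-length adaptor too.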